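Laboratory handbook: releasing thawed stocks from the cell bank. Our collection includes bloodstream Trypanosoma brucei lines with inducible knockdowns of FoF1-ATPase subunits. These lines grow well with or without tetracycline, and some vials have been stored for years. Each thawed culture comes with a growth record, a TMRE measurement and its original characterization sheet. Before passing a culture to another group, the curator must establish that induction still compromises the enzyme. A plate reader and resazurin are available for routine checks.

Check each stock for induced sensitivity to carboxyatractyloside, an inhibitor of the ADP/ATP carrier that delivers the enzyme's substrate. Growth and TMRE cannot certify a stock, because both can survive the loss of nine tenths of a subunit. Oligomycin is also a weak check. Its roughly twofold shift is easily blurred, whereas blocking the carrier can produce a shift of tenfold or more.

1. Try both inhibitors on a verified subunit knockdown and the parent, with and without tetracycline. Keep whichever gives the larger shift relative to replicate scatter, whatever its potency. This local check matters because the approach has had little validation.
2. Confirm solubility and cost. Intact cells can require millimolar carboxyatractyloside, although 1 µM works after permeabilization.
3. Induce for about four days so that existing complexes are depleted. Refine the interval with growth curves and immunoblots.
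4. Seed induced and uninduced cells on one plate, each with drug-free wells, so that plate effects are shared. Use nine or ten threefold-spaced doses, with the highest set by step 1, to accommodate shifts nearing a hundredfold.
5. Read resazurin and record EC50(uninduced)/EC50(induced). If uninduced cells never reach half inhibition, record a lower bound. Set the pass mark from the spread of parental log ratios, which shows what noise alone can do.
6. Before release, verify loss of monomers and dimers on blue native immunoblots, where Fo defects also leave excess free F1. Blot for the carrier, since faults in ATP supply can also sensitize cells. Check function by ATP-driven safranin O polarization in permeabilized cells.

Never record the ratio as a percentage of enzyme lost. Examine lines that stop growing early and directly, since near-total loss collapses the potential in about two days. This procedure is not established for insect-stage stocks or those lacking mitochondrial DNA.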